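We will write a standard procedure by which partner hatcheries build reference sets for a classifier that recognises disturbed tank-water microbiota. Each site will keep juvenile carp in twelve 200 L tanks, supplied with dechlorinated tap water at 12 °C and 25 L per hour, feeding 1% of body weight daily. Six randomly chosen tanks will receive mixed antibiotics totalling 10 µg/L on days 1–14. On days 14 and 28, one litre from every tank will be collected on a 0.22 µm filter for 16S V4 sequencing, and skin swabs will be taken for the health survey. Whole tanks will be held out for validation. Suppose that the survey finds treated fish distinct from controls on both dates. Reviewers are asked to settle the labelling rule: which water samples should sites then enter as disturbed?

The obvious rule would label all treated tanks as disturbed on both dates, since their fish differ from controls. Randomisation supports attributing that difference to treatment, and holding out whole tanks prevents leakage between repeated samples. Neither establishes that the label describes the water, which is what the classifier will see.

Skin carries an attached, host-selected community that can remain altered long after exposure. The water is continually replaced: 25 L per hour through 200 L gives a mean residence time of eight hours, or 42 tank volumes between days 14 and 28. Dissolved antibiotic should be essentially gone by then, and at 12 °C many suspended bacteria may wash out faster than they multiply. The water could therefore largely reflect the supply while the fish remain distinct. Shedding from fish, faeces and wall biofilms might sustain a difference, but the swabs cannot show that it does.

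Labelling only day 14 is more defensible, because exposure is still under way. Even then, 10 µg/L in total is a low dose, and suspended cells encounter it only briefly. Exposure is known, but a response in the water is not. Calling unchanged water disturbed would risk teaching the classifier incidental tank differences.

No water sample should therefore be entered as disturbed on the strength of the skin survey. Sites should apply that label to treated samples from a given date only when the water profiles themselves differ from same-day controls in a prespecified test, with tanks as replicates. That decision should use training tanks alone and then be applied unchanged to the held-out tanks. Otherwise, treated samples should be recorded as exposed without demonstrated disturbance and left out of the reference classes. Confidence in this rule is high. Whether day 14 will qualify is uncertain, and day 28 is less likely to.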